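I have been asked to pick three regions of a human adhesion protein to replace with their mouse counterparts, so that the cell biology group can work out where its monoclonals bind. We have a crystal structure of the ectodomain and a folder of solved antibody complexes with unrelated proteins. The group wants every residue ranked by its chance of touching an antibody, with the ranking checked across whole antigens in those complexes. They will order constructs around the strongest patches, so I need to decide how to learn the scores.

First, I must count every non-contact residue as background, buried ones included, when computing L(a) = log[p_epitope(a)/p_background(a)] for each amino acid. I will then sum L over each residue's spatial neighbours, weighting nearer ones more. Comparing surface with surface feels tidier, but much of this sum's power across a whole protein comes from the different compositions of surface and core. Filtering discards that signal, and adding exposure later will not fully recover it. If the group later wants only exposed positions ranked, the choice is unsettled, and I will compare both backgrounds by surface-only AUC.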